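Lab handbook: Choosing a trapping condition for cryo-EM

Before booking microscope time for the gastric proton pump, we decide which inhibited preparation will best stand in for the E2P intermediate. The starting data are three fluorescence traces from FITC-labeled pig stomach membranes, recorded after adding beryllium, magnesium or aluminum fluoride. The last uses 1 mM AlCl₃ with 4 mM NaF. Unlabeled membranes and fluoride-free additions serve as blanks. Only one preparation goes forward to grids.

Aluminum fluoride can quench FITC strongly, apparently regardless of conformation, swamping real signals of under 10%.

1. Set its trace aside even if the blanks are flat, because neither blank contains both dye and complex.
2. Record true E2P with 5 mM MgCl₂ and 5 mM phosphate, because this is the state you want to imitate.
3. Compare beryllium and magnesium fluoride with it using 100 × (plateau − baseline)/baseline. Favor the match in sign and size, normally beryllium, since that suggests similar surroundings for the dye.
4. Judge the aluminum state structurally, where quenching cannot mislead you.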